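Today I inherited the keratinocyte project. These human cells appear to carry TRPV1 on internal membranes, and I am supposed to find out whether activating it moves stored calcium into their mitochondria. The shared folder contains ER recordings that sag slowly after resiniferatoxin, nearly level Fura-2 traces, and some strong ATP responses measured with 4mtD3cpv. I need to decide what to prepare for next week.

I must get mito-R-GECO1 before anything else. With SERCA reclaiming much of a slow leak, the matrix increase could be too slight for 4mtD3cpv, however strong those ATP responses look. I will trade the ratio for sensitivity. I will record a baseline, work up to 10 µM resiniferatoxin if needed, and compare the immediate fractional change with vehicle. Waiting 30 minutes could leave me measuring a drop instead. These expectations come from a single cardiac line, so I will try both probes in keratinocytes and track matrix pH.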